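Injected under the skin, far from an infected wound, a mixture of DMSO and polyethylene glycol can still lower a mouse's inflammation and bacterial burden. A drug dissolved in it then has less left to improve. Measured against such a helpful baseline, even a good treatment looks feeble.

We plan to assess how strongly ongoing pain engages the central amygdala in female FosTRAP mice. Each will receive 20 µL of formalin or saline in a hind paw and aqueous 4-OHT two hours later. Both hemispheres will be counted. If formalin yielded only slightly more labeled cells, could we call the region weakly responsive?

The yardstick is again an intervention, and its own contribution disappears in the subtraction. The paw injection acts as the solvent does: handling and puncture excite the amygdala, leaving CreER that can still label cells at this delay. A small excess could reflect an inflated control, so it would not establish a weak response.

The needle cannot be swapped like a solvent, but its effect fades sooner than formalin's. With 4-OHT at five hours, saline labeling is close to unstimulated levels and formalin labeling stays high. Treat that as a starting point, testing two and five hours with an added 4-OHT-only group. Judge the region's response at the delay where saline has returned to that baseline.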